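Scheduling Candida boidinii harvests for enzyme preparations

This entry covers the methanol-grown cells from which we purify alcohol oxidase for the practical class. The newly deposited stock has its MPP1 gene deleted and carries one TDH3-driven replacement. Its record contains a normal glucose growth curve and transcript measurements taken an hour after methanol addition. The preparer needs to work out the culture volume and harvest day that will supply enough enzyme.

Native MPP1 expression climbs steeply on methanol while TDH3-driven supply can decline, so glucose curves and one-hour transcripts cannot predict yield. Expect this stock to express alcohol oxidase weakly and fail to grow on methanol.

1. Compare one to three verified copies with a native-promoter complement before booking a harvest. Even three may give only slow growth.
2. Measure MPP1, alcohol oxidase, DAS and FLD1 transcripts hourly from zero to four hours, because an early lead can vanish. Normalize to ACT1 and the glucose-grown complement so that all strains share one scale.
3. Run pilot growth curves for several days to distinguish slow growth from none.
4. Track supernatant formaldehyde, since persistence suggests an unbalanced pathway. Use Nash reagent 1:1 for 30 minutes at 30°C, reading at 410 nm against 0.04–0.2 mM standards.
5. Use the lowest dosage matching the complement's growth and clearance. Use the complement itself if none qualifies or you tune induction by methanol concentration, which added copies cannot be trusted to allow.
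6. Divide the units required by that strain's measured units per liter on its best pilot day to obtain the volume. Too few strains have been characterized to borrow a yield.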